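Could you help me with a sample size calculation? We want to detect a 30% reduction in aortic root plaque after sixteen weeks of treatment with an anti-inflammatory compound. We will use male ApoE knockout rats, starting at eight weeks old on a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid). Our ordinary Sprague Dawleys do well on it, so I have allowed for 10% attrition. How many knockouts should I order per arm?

Change the feed before calculating anything. Although normal rats manage it for months, you could suddenly lose every knockout in two weeks, probably to lung edema. Extra animals will not fix that.

Use chow if mild lesions suffice. Otherwise, give a few knockouts something gentler, such as cholate-free Western diet, for four weeks or longer. Inspect them twice daily and euthanize any with labored breathing. Reports conflict, so this local check matters, although later deaths remain possible. Then calculate group size from the plaque mean and variability on the diet you adopt.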